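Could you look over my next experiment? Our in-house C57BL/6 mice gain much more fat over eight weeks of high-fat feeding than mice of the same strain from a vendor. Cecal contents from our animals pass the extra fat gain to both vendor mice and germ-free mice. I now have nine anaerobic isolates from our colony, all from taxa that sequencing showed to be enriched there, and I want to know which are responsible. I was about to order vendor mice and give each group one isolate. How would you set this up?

Change the recipients to your own in-house mice, after an antibiotic has abolished their extra fat gain. Your cecal transfers delivered the responsible bacteria together with any partners they need. A pure culture has to find both space and partners in the recipient, so a real driver could do nothing in vendor or germ-free mice. In treated in-house mice, those partners may survive or grow back.

1. Find a drug that removes the extra gain. Start with vancomycin at 0.25 g/L in drinking water for two weeks. Sequence feces to confirm that your candidates drop while part of the community remains, since removing partners could hide a driver.

2. Check that gain stays low for all eight weeks after withdrawal. If no drug achieves that, give vendor mice pools and leave-one-out mixtures instead, and regard single-isolate negatives as inconclusive.

3. Stop the drug and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. Then start the diet.

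4. Take every control from your colony. You need untreated mice given saline and treated mice given saline. Add treated groups receiving an unrelated commensal, for specificity, and all nine isolates, to show that the collection works.

5. Compare each isolate's fat gain with the treated saline baseline, and report (isolate − baseline) / (untreated − baseline). Sequence feces again to see whether the community has moved toward its untreated state.

6. Only then try hits in vendor and germ-free mice. Failure there suggests dependence on context and leaves the hit standing. Related species may behave differently, so test each.

Support for this design is narrow and does not cleanly separate missing partners from poor engraftment. Let your pilot and pooled group tell you whether it works for fat gain.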